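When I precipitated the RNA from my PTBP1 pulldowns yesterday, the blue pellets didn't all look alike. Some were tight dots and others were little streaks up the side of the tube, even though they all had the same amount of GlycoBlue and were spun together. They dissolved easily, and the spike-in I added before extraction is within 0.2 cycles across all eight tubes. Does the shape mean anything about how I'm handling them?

No, the shape doesn't point to any problem with your handling. A spike-in within 0.2 cycles across eight tubes is about as close as qPCR replicates usually get, so your recovery was even, and pellets that dissolve easily haven't been overdried.

In a fixed-angle rotor, the precipitate hits the outer wall and slides towards the bottom. Sometimes it gathers into a dot, and sometimes it sticks along the way and leaves a streak, depending on small differences in the tube surface. With RIP samples, nearly everything you can see is the GlycoBlue carrier, so the appearance says very little about how much RNA is there.

The only practical difference is that a streak is easier to catch with a tip or miss during resuspension. Load the tubes with their hinges facing outwards, remove the supernatant from the opposite side, and run the water down the hinge side when dissolving. These samples are fine to take on to reverse transcription.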